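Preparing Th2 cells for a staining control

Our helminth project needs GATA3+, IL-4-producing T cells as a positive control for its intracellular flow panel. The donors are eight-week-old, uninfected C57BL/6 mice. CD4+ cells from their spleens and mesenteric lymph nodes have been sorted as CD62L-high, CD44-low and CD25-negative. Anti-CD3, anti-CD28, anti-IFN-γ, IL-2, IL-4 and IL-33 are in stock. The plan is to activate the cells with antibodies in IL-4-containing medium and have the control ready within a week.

Go ahead with standard polarization. Anti-CD3/CD28 is a problem when Th2 cells have already been primed by helminth infection and the goal is an ST2+, tissue-resident-like population. Those cells need only IL-2 and IL-33, and the antibodies reduce both the frequency and number of ST2+ cells. These donors are uninfected, and their naive cells need T cell receptor stimulation to become Th2 cells at all.

1. Coat wells with anti-CD3 at 2 µg/mL in PBS overnight at 4 °C, then rinse. Immobilized antibody cross-links the receptor and supplies the first activation signal.
2. Seed cells at 0.5 million/mL in RPMI 1640 with 10% FBS, 2 mM glutamine, antibiotics and 50 µM 2-mercaptoethanol. Add anti-CD28 at 2 µg/mL, because naive cells need costimulation to expand well.
3. Add 20 ng/mL mouse IL-4, 10 µg/mL anti-IFN-γ and 100 U/mL human IL-2. IL-4 induces GATA3, the antibody limits Th1 differentiation, and IL-2 supports growth. Leave IL-33 in the freezer, since naive cells barely respond to it.
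4. Prepare a parallel activated well with IL-2 but without IL-4 or anti-IFN-γ. This provides an unpolarized reference for staining.
5. On day 3, transfer the cells to uncoated wells with fresh medium and their respective cytokines. Split crowded wells so that nutrients do not limit expansion.
6. On day 5, treat an aliquot with PMA/ionomycin and a secretion inhibitor for about four hours. This lets IL-4 accumulate inside the cells. Keep an unstimulated aliquot to set the cytokine gate.
7. Stain for viability, CD4, GATA3, IL-4 and IFN-γ. Accept the batch if GATA3 and IL-4 clearly exceed the reference and IFN-γ remains low. Little ST2 is expected, which does not matter for this control.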